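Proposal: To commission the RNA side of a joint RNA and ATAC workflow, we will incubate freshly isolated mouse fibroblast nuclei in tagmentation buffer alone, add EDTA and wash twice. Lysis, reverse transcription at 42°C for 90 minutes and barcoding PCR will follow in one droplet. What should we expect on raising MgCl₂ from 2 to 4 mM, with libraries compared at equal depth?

Review: An EDTA stop followed by a warm spell in magnesium made me pause, because an enzyme that has only been inhibited can go back to work and alter the sample. With tagmented nuclei, this increase improves RNA recovery at the expense of the ATAC fraction of reads in peaks. The probable culprits are Tn5 that outlasts the washes and cuts released DNA, and loose adapters that prime amplification. Decoy DNA and a blocked adapter-complementary oligonucleotide are used to counter them.

Your nuclei, however, receive only the buffer. They never encounter Tn5 or its adapters, so there is no transposase to revive and no adapter to extend. Expect more RNA molecules detected per nucleus at 4 mM, with no background from transposition. Run both concentrations in the ordinary mix, without either suppressor.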